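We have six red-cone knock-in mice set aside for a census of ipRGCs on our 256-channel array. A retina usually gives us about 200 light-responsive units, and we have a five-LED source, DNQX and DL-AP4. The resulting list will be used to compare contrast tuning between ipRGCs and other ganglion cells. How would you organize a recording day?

Schedule two tests and count a unit that passes either. Synaptic blockade alone would leave about two thirds of your putative ipRGCs in the comparison group, probably because weak melanopsin currents only modulate synaptically driven firing.

1. Prepare melanopsin-high and melanopsin-low spectra that match for each cone opsin. Even the low one must transiently saturate rods.
2. After 90 minutes of dark adaptation, and before any drugs, interleave ten 10 s steps of each, with 80 s dark gaps.
3. Pass units that fire more to the high spectrum in the last 5 s or following 10 s (t-test, p < 0.0025), without an equivalent increase in the first 0.5 s.
4. Record contrast tuning, add 80 µM DNQX and 130 µM DL-AP4, and confirm that 500 ms flash responses vanish.
5. Give ten 10 s, 460 nm steps, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Pass units whose peak 10 s firing exceeds baseline (p < 0.0025).

Expect little overlap, with blockade probably favoring M1 cells. Labs have had mixed results, so repeat everything in melanopsin knockouts. Roughly a third of positives could be false.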